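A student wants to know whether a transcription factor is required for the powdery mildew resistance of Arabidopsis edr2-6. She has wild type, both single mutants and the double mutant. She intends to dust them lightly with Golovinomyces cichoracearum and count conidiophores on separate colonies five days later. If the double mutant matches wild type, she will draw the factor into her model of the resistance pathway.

**1. Would that match justify her model?**

No. Under those conditions edr2-6 itself can match wild type, and its lesions appear only around day seven. She cannot show that resistance has been lost with an assay that misses it in the resistant parent.

**2. How should she collect the counts?**

She should inoculate heavily and score late. All four genotypes receive about 100 conidia/mm² together at three weeks old, with agar-coated coverslips among them to verify the density. On day seven she stains leaves with trypan blue. Because colonies overlap, she counts mature conidiophores per mm², taking five random 0.16 mm² fields on each of ten or more leaves per genotype. Necrotic and empty fields stay in, as dropping them biases the mean.

**3. Which comparison then answers her question?**

She should expect edr2-6 to have about one fifth of the wild-type density. She should then compare the double mutant with the transcription factor single mutant, and base her model on whether edr2-6 still lowers sporulation when the factor is absent.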